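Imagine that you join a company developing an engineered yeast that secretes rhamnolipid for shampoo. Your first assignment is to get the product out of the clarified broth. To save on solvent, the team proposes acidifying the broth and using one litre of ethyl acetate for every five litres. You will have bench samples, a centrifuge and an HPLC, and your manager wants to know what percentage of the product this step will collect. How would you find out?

Many of you would assay the broth before and after, and subtract. That tells you what left the water. Your manager needs to know what arrived in the solvent, and those amounts can be very different.

With recombinant Pseudomonas putida making mainly mono-rhamnolipid, acidic extraction at this ratio almost empties the water, yet about a third to three quarters of the product is missing from the clear solvent. A layer, the interphase, forms between the liquids. It is smallest at pH 3, though even there a third or more is lost. Whether yeast broth does the same is not established, so you check.

First, reserve some cell-free broth. Then set up three aliquots at pH 3 and three at the pH the team would normally use. Add one volume of ethyl acetate to five of broth, shake for half an hour at 250 rpm and room temperature, and centrifuge.

Next, separate the water, the clear solvent and the interphase, and extract the interphase with acetonitrile. Measure the volumes you actually have. Run HPLC on all three fractions and the starting broth, and turn every concentration into a mass.

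Now comes the calculation that matters most. Divide the rhamnolipid mass in the clear solvent by the starting mass. That is your recovery, and you measure it however tidy the tube looks. Add up the three fractions as well, and if they fall short, revisit your volumes and calibration.

Suppose you find product in the interphase. Have you shown that proteins trapped it? You have only located it. Protein trapping is the likely explanation in P. putida, but a shortage of free solvent is also possible. Re-extracting the layer or adding solvent is worth trying, with no guarantee.

So keep the interphase until your masses balance. If the team's pH puts nearly everything in the solvent, stay with it. Otherwise, take whichever pH recovers more.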